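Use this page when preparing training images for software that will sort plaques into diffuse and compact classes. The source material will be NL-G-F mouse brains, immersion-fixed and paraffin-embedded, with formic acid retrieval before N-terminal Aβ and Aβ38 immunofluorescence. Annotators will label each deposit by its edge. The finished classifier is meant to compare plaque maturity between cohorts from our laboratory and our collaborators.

Plaque edges in these sections depend on the fixative. Paraformaldehyde produces a diffuse halo in both stains, while Bouin's and Davidson's produce compact outlines. Simply pooling images could teach the software to recognise fixation and call it maturity.

1. Record every cohort's fixative, so mismatches are visible.
2. Perfuse reference mice with PBS, then immerse opposite hemispheres in 4% paraformaldehyde and Bouin's for a day. This holds the animal constant. Picric acid in Bouin's is explosive when dry.
3. Embed, retrieve, stain and image identically, so only fixation varies.

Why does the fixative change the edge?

The reason is unknown. Paraformaldehyde may let weakly held Aβ spread, or acidic fixatives may extract, compact or mask a real halo. Neither image can be treated as ground truth.

4. Have annotators label both halves blind, to reveal whether the classes shift within animals.
5. If they shift, report the classes as fixative-dependent. Train and compare cohorts within one fixative, choosing Bouin's or Davidson's if you need compact outlines.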